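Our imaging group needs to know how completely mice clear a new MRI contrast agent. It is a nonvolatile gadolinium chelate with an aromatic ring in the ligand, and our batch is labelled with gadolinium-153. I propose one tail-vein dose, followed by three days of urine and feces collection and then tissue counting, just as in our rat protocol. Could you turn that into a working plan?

Your sample list covers what you need. Copying a rat protocol causes trouble when the label can leave as a gas: mice can exhale ring carbon-14 as CO₂ even where rats barely do. Your counts come from gadolinium, which stays nonvolatile whether the chelate remains intact, is metabolized or decomposes. Any CO₂ from the ligand carries no label.

Measure the syringe before and after injection to establish each dose. House the mice singly in standard metabolism cages. Collect urine and a cage rinse at 4, 8, 12, 24, 48 and 72 hours, and take feces each day. At the end, collect blood, kidneys, liver, bone, tail, gut contents and the remaining carcass.

Gamma-count everything against a dose standard in matching geometry. Divide the activity in urine, rinses and feces by the injected activity for the fraction cleared. Do the same with the body samples for the fraction retained, and add the two for recovery.

Go ahead and book your usual cages, with no air traps.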